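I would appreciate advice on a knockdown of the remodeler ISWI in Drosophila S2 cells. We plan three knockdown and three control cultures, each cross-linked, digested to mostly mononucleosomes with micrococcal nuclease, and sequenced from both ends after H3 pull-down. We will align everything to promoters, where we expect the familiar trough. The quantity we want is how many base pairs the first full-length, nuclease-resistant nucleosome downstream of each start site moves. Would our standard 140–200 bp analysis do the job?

Yes, it would. The particles you want to locate are the ones that window is designed to collect.

The window causes trouble when a trough is taken to mean that histones are absent. In cross-linked S2 cells, many such promoters give histone-associated fragments below 140 bp when digestion is light. Anyone claiming an empty promoter has to sequence a very light digest deeply after core-histone pull-down and examine the short fragments on their own scale. You are measuring the position of a full-length, resistant nucleosome, and that measurement holds whatever occupies the trough beside it.

Here is how I would proceed.

1. Digest all six samples to a similar extent, judged from their DNA ladders, so that differences in end trimming do not blur the comparison. Process knockdowns and controls side by side.

2. Align the read pairs and retain properly paired, uniquely mapped fragments. Confirm that the nucleosome peak falls within 140–200 bp, and keep that range.

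3. Reduce each fragment to its midpoint, which estimates the nucleosome's center. Scale each library to counts per million and smooth all tracks identically.

4. Orient genes by direction of transcription. In the combined controls, identify the first well-defined peak downstream of each start site, which is the +1 nucleosome.

5. Locate the corresponding peak in every replicate, leaving out genes with too few fragments to place it reliably.

6. For each gene, subtract the mean control position from the mean knockdown position. A positive value then means movement into the gene. Judge the shifts against the scatter among replicates, and plot their distribution alongside the average profiles.

Go ahead with your single digestion level and standard window, and report the results as shifts of the nuclease-resistant +1 nucleosome.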